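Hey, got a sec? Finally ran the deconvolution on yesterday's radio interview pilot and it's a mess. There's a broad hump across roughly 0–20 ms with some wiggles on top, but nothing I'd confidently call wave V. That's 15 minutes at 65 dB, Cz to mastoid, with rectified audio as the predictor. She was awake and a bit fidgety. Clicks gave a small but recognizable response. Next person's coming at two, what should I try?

My best bet is the predictor. Rectified audio tends to give a broad response, with slower activity burying wave V. Before two, I'd try these on yesterday's data:

- Start with a causal first-order high-pass at 150 Hz. If a peak emerges around 6 to 9 ms, slow activity was hiding it. Then rerun with an auditory nerve model predictor (Zilany), allowing for its delay, or a gammatone filterbank if time is short.
- Reduce the fidgeting noise by weighting short segments by inverse variance. Compare odd and even minutes, since wiggles that don't repeat are noise.
- Check alignment at the start and end, using recorded audio or triggers. Even a millisecond of clock drift smears wave V, so resample if needed.

For the next person, recline them, support their neck and let them doze. Get impedances below 5 kΩ and record an audio loopback. Run clicks first, and fix the electrodes or earphone seal if that response is weak again. Then collect 30 minutes in one-minute triggered trials, at 70 to 75 dB SPL if comfortable, using a single, cleanly recorded, low-pitched narrator.

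If you can prepare it in time, add ten minutes of peaky speech as a fallback. Good clicks with nothing from that would point to timing or analysis code.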